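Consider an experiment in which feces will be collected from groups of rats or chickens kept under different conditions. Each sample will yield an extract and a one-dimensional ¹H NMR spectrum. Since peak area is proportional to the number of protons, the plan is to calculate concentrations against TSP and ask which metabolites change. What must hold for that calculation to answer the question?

Ultrafilter the fecal water before recording anything. The reason follows from the concentration formula:

c = c(TSP) × (A / A(TSP)) × (9 / n).

Here A is the area of a peak representing n protons, and it must belong to the metabolite alone. Unfiltered fecal water and Bligh–Dyer extracts from these animals have a broad background, chiefly at 1–5 ppm. Integration therefore returns A + B, where B is the background area, giving a fractional error of B/A. That error grows as peaks weaken, and since B differs among samples, it could distort a group difference.

Where does B come from? Leftover macromolecules are the best explanation, but remain unconfirmed. The background appears even when TSP is sharp and survives a doubled relaxation delay. Filtration leaves little or none, so the choice of preparation does not depend on settling its origin.

Remove glycerol from each 3 kDa filter with ten 500 μL water washes, each at 14,000 × g for 5 minutes. If you need absolute values, spike test aliquots before filtering to measure possible losses. Then spin 350 μL of each sample at 14,000 × g for 30 minutes at 4 °C, and apply the formula to the filtrates.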